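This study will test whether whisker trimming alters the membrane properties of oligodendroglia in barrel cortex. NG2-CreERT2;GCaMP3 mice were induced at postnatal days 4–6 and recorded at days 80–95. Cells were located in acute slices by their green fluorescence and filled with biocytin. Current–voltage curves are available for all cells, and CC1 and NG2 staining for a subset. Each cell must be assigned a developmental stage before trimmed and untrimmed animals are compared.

Because targeting relied on native GCaMP3, which weakens with maturation, myelinating cells were probably missed despite the animals' age. Linear, CC1+/NG2− cells will therefore be analyzed as differentiating (putatively premyelinating), since that profile precedes myelination. We will stain for myelin basic protein (MBP) and reclassify a cell only if thin confocal sections show filled processes continuous with MBP+ sheaths. Negative results will require stained myelin at the same depth. As support for the dimming is qualitative, we will check whether anti-GFP uncovers additional myelinating cells in fixed sections.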